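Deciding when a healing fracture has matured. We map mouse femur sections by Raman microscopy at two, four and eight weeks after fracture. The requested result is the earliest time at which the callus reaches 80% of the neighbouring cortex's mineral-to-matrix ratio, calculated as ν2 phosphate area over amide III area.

1. Keep baseline anchors off 380–410 cm⁻¹. An organic shoulder lies there, and anchoring on it removes genuine phosphate signal.
2. Model 375–500 cm⁻¹ with one organic Gaussian near 392 cm⁻¹ and four width-limited phosphate Gaussians started at 420, 430, 450 and 460 cm⁻¹. Plain integration includes the shoulder, making matrix-rich callus appear mature too early.
3. Add the four phosphate areas alone, since only they represent mineral.
4. Divide by amide III in both callus and cortex before applying the 80% threshold, because the bias differs between them and does not cancel.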